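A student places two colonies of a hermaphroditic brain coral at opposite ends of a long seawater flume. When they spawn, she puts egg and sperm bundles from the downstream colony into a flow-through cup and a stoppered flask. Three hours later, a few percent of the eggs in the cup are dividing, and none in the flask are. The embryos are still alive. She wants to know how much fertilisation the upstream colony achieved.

Question 1. Why does the usual calculation, cup minus flask, fall short?

It credits the neighbour with embryos that could all be selfed. The bundles carried their parent's sperm, and a blank flask cannot exclude selfing in the cup.

Question 2. Why score again at six hours?

Selfing can begin hours late. Evidence for this delay is thin, so she should check her own flask.

Question 3. What establishes the father?

Only genotypes do. She should genotype the larvae and both adults, then multiply total fertilisation by the fraction carrying the upstream colony's distinguishing alleles.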